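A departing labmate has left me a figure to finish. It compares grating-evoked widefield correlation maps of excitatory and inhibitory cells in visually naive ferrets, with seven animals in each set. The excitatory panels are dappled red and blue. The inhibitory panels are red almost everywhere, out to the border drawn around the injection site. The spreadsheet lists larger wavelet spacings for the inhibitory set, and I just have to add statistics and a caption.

Red all the way to the border is what bothers me. I see nothing repeating in those panels, so what did the wavelet measure? The sharpest feature is the drop at the mask edge, and that alone could produce a long, respectable-looking wavelength.

The statistic I need first is each animal against its own empty outline. I'll set the whole interior to a correlation of 0.8 and send it through my labmate's exact settings, after checking for mean subtraction, which would call for a smooth, aperiodic decay with matched noise. Then I'll do one paired test per cell type and plot measured and flat-map wavelengths together, with confidence intervals on the differences.

I should also crop the dappled excitatory maps with the inhibitory borders. If their spacing holds, those borders are large enough to show similar columns.

Unless both sets separate from their flat maps and show recurring patches under broad filtering, “wider spacing” stays out of the caption. I would write that evoked inhibitory spacing could not be established, bearing in mind that strong shared activity may be hiding modules.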